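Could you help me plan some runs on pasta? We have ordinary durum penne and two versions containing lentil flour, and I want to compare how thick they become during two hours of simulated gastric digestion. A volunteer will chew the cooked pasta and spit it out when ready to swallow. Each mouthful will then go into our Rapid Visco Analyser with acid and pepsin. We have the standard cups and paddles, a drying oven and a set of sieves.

Modify the cups first. Chewed pasta enters as a cohesive lump in thin liquid, and in a smooth cup the paddle can simply carry it around. Breakdown is delayed, and the reading poorly represents the digest. The lump needs something stationary to break against.

1. Keep the standard paddle. Fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the cup wall, 120° apart. This narrows the minimum gap from 1.9 mm to about 1 mm. Check that the paddle turns freely and the fixing survives warm acid.
2. Discard your volunteer's first three boluses so that chewing and salivation settle.
3. Measure bolus dry matter for each pasta. Divide 3.1 by that fraction to get the grams of bolus per run.
4. Add water to 12.4 g, giving 25% solids. Dilute 1:1 with gastric fluid, including pepsin and enough acid for pH 3.
5. Stir at 120 rpm and 37 °C for 120 minutes, logging every second from the start. Run triplicates in random order.
6. Neutralise with bicarbonate and wet-sieve that day, on meshes from about 3 mm to 0.25 mm, to check breakdown independently.

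These settings are unproven for pasta, so begin with a pilot. Look for a lump riding on the paddle, which a smooth trace cannot rule out, and for firm pieces jamming the gap. Adjust the baffles or speed if needed, then hold both constant. Trimming the paddle would probably make the dragging worse.

Compare the pastas by final baseline viscosity, treating it as comparative because baffles alter the calibrated geometry. Keep the unsmoothed traces too. Brief spikes probably mark fragments larger than about 2 mm catching at a baffle, so the time they cease suggests which pasta disintegrates sooner. They do not give fragment size or number.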